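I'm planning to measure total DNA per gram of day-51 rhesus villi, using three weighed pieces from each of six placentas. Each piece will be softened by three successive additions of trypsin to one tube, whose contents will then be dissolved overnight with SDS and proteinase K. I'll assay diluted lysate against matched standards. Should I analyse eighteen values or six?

Before counting replicates, consider whether a brief digestion can represent a whole piece. A procedure that collects only what comes loose easily will under-recover anything that clings. This matters when isolating trophoblasts from such villi: stopping at three mild trypsin harvests throws away tissue that would give far more, and much purer, cells in rounds 4–8.

That bias needs something to be left behind, however, and your tube loses nothing. Freed cells and those still embedded are dissolved together, so both contribute their DNA. Three additions of trypsin are fine, and further rounds would recover nothing extra.

Go ahead, and analyse six values. Divide each tube's total DNA by the starting tissue weight, average the three pieces from each placenta, and report the mean and confidence interval across the six placentas.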